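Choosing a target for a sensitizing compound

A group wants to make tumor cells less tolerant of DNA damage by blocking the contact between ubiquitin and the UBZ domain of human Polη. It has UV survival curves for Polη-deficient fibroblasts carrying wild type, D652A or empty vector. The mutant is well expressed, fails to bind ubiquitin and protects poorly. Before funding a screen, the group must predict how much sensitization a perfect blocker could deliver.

D652A may promise too much. UBZ point mutants can accumulate poorly on chromatin and rescue worse than Polη lacking the domain. First test residues 1–511 with an added nuclear localization signal, alongside a full-length mutant of PIP2, the PCNA-binding box also removed. Immunoblot chromatin fractions with and without UV. If D652A is depleted and underperforms the truncation, base the forecast on truncation versus PIP2 mutant, expecting partial sensitization. Repeat that comparison with all PIP boxes disabled to expose redundancy. The forecast remains approximate because truncation removes other interaction sites.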